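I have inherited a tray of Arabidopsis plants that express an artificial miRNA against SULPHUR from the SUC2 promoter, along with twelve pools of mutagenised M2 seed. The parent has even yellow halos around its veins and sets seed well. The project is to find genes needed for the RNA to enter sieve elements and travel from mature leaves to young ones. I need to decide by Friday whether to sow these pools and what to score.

Halos from a SUC2 reporter partly reflect RNA that enters the phloem, mostly through primary plasmodesmata, and unloads in young leaves. That would worry me if I wanted mutants in local spread, since phloem delivery can hide faulty secondary plasmodesmata. I would then need an epidermal ATML1 source.

But phloem entry and transport are exactly what I am studying, so this reporter fits. I will sow the pools, pick seedlings with weaker halos than the parent, and use RNA measurements and grafts to separate poor transport from poor production.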